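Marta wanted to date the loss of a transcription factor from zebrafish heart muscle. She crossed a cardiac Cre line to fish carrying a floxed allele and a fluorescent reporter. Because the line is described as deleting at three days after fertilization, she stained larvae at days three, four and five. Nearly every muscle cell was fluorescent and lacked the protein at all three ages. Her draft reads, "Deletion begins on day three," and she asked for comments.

That sentence could put deletion too late and assign earlier heart defects to the wrong cause. A fully labeled first sample shows only that recombination occurred by then. The published date has the same weakness, since it depends on which ages were examined and how sensitively.

Mouse AMH-Cre illustrates the risk. Although usually cited as acting at embryonic day (E) 14–15, it can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, with protein loss about a day later. Dating its onset takes samples before E12.5. Results differ among labs, and Marta must check the timing in her own fish.

She should stain day two, then step backward until labeling is absent, including Cre-positive reporter siblings with wild-type target alleles. Using a muscle marker independent of her target, she should score two fractions per fish: muscle cells that are labeled, and labeled cells lacking protein. Each transition gets its own interval, because existing RNA and protein outlast excision. Until then, her draft should say "by day three."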